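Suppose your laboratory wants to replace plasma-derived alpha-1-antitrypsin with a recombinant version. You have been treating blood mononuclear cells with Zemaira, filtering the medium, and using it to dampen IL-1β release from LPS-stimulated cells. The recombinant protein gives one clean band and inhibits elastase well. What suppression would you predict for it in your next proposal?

You cannot say yet, because neither check tells you whether cysteine 232 is free, and that is what this effect follows. Zemaira is purified with a reducing step and is rich in free thiol. So exchange both proteins into your buffer, run a fluorescent thiol assay, subtract the blank, and divide by protein molarity. If yours is thiol-poor, like Prolastin, predict approximately nothing. And please don't consult ATP experiments, where the ranking flips in favor of oxidized protein. Few donors underpin this rule, so pilot your actual lot before promising a number.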